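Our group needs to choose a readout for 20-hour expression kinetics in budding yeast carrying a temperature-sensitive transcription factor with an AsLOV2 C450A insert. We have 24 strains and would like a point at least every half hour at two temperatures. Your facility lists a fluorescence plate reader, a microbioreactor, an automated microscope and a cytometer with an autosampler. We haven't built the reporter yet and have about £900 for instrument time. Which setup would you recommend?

I'd use the plate reader, provided it shakes and holds both temperatures. One 96-well plate takes 24 strains in triplicate plus blanks, reporter-free cells and a constitutive control for temperature effects. Two runs per temperature total 80 hours, so you need a rate below about £10 an hour to leave room for a pilot. Ask about overnight pricing.

Build a single-copy, integrated, yeast-optimised sfGFP reporter. It matures quickly, and brief reads are unlikely to switch your factor. C450A can still switch under hours of blue light and the threshold is unknown, so pilot one strain before building all 24, comparing repeatedly read wells with wells read only at the end. If they differ, use mScarlet-I, which avoids blue excitation. Add a degron if shutoff kinetics matter, accepting a dimmer signal.

Use black, clear-bottomed plates with 150 µL of low-fluorescence synthetic medium, starting near OD600 0.02. Read OD and fluorescence every 15 minutes at fixed gain, subtract backgrounds and normalise to OD. Randomise positions and use a clear, gas-permeable seal to limit evaporation. Cultures may leave exponential growth before 20 hours, so check this in the pilot and start lower if needed.

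The microbioreactor is better if aeration or dense cultures matter, though it usually has fewer wells and dearer plates. Spend any remainder on a few cytometer time points to see whether all cells respond or only a subset. The microscope is only worthwhile for following individual cells.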